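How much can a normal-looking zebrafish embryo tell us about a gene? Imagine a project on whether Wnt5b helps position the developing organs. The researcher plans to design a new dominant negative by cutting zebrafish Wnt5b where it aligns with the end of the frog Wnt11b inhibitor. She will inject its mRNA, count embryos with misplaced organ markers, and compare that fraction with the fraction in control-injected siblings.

A defect count reflects both how much the embryo needs a signal and how well the reagent blocks it. A low count therefore implies little need only when blockade is effective.

Alignment cannot guarantee that condition. In mRNA-injected Xenopus, frog Wnt11b ending at 282 inhibits well, yet its aligned human counterpart, WNT11 ending at 283, is weak. Removing 12 residues strengthens the human inhibitor and weakens the frog one. Neither outcome predicts zebrafish Wnt5b, but a similarly poor cut would hide a real role. Hence she should build both the aligned and the 12-residue-shorter forms, with native endings.

Defects can also come from excess signaling. Hence she needs full-length Wnt5b at the same dose, a delivery control, and a marker pattern that separates excess from inhibition.

For each truncation, she then calculates the fraction showing the inhibition pattern minus that fraction in controls. Two small values call for a western blot and a higher dose, other endpoints or knockdown. Otherwise, she keeps the aligned form unless the shorter beats it, in which case she adopts the shorter and attempts rescue with titrated full-length Wnt5b.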